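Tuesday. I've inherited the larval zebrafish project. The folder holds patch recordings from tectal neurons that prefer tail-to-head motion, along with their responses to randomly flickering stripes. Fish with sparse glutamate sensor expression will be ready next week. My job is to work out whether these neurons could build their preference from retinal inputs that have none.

I should put input-by-input mapping first, covering both space and time. The patch data lump terminals together, so I could miss gradients of size, orientation or surround that work almost as well as kinetic ones, even with identical input kinetics. I'll image small glutamate regions under stripes at several angles, then regress those properties and timing on field position along the preferred axis, grouped by neuron and fish. I have only simulations to go on, so I'll confirm the inputs are untuned and test their sum against separate motion trials.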